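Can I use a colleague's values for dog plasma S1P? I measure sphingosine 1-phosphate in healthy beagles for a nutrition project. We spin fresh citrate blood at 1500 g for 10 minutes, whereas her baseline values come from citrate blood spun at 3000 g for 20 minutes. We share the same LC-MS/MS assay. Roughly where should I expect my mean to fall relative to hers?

It could fall on either side, so count residual platelets in both preparations first.

Platelets store S1P, which makes it natural to expect more from your gentler spin. Expect a large excess, though, only if your plasma is still platelet-rich. Ten minutes at 1000–2000 g can remove most platelets, but clearance varies between labs for unknown reasons.

If counts confirm removal, expect your mean to be somewhat lower than hers. In human citrate plasma, 20 minutes at 2000 g or more can raise S1P slightly, possibly because compressed red cells release it. Results are mixed across labs, and dogs may differ, so check directly:

1. Split each dog's fresh blood between the two protocols.
2. Measure platelets and S1P, correcting for citrate dilution identically.
3. Calculate exp(mean(ln(yours/hers))) across dogs, with a confidence interval.
4. Multiply her mean by that factor.

Until then, 0.9 is only a provisional guess for the multiplier, and only for preparations confirmed to be platelet-poor.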